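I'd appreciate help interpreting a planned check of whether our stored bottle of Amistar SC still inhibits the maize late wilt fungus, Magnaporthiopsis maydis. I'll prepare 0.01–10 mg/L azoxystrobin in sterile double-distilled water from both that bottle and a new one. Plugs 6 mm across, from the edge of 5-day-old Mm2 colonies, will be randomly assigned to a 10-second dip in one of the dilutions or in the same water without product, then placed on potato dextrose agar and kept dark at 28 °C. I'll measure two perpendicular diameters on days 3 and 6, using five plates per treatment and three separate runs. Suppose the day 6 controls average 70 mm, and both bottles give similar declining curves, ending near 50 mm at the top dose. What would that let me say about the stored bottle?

Colony diameter reflects how soon hyphae leave the plug and how fast they then advance, so anything that delays establishment could look like fungicide activity. The dip itself is one candidate, since distilled water and handling might stress the mycelium. However, walled hyphae in agar should tolerate ten seconds in water, and the controls receive the same dip. Even 10 mg/L azoxystrobin is only about 25 µM, which is osmotically trivial. Handling therefore cannot explain a 20 mm deficit that develops with dose.

The formulation's surfactants and preservative are another candidate, because they could persist after the active ingredient had degraded. For a 250 g/L product, though, the top dose is a 25,000-fold dilution, leaving these at roughly a few mg/L or less before further dilution into the agar. They would have to be remarkably potent to reproduce the new bottle's whole curve. A bottle with no active azoxystrobin should instead give colonies near 70 mm throughout.

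The remaining concern is that the assay could hide a partial loss. A dip delivers a small dose that diffuses away, and the fungus can grow beyond it or partly bypass the block through alternative oxidase. Those effects could explain the modest inhibition, but they apply to both bottles. They mainly limit resolution, because a shallow curve spanning three orders of magnitude could conceal a twofold potency difference. The intermediate doses and day 3 readings will be the most informative about such a shift.

The result would support saying that the stored bottle still inhibits Mm2, with activity comparable to the new bottle in this assay, reducing day 6 diameter by about 29% at the top dose (31% after subtracting the plug). It would not establish exact label strength or field efficacy, and the doses should be reported as dip concentrations.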